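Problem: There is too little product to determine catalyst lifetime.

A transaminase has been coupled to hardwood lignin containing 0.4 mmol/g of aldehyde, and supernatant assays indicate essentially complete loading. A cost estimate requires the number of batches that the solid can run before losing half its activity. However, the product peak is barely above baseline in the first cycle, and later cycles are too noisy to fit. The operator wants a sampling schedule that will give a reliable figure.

The likely cause is that most of the enzyme was inactivated during loading, which no sampling schedule can repair. Lightly functionalized lignin still captures protein efficiently, probably on hydrophobic patches that damage it. Rebuild the catalyst before estimating its lifetime.

1. Raise the aldehyde content to about 1.5 mmol/g. Prepare the original alongside it under identical conditions and compare units per gram of washed solid, since the improvement is not assured for every enzyme.

2. Expose fresh enzyme to lignin previously reduced with sodium borohydride. Substantial uptake shows that binding occurs without covalent coupling.

3. If that blank binds strongly and activity remains low, cover the backbone. Soak aldehyde-bearing carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride and wash. Add enzyme for one hour in 10 mM phosphate at pH 8.

4. Restart the reuse series with the most active solid, expressing each cycle's rate relative to the first. Check the liquid for released enzyme, because the coating binds reversibly.

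Base the costing on measured activity. If even coated lignin is nearly inactive, change carriers.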